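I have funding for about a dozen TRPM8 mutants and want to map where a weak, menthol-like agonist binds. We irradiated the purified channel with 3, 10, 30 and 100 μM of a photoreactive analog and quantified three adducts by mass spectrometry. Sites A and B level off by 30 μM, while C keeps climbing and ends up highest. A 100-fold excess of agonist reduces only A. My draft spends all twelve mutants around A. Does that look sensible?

Give A priority, but reserve several mutants for B. Its plateau suggests a saturable pocket, and failed competition leaves open whether your agonist binds there. A weak agonist may barely displace a tighter probe even at that excess, or the two may fit side by side. C ranks last, because a steady climb suggests weak or nonspecific binding, and signal height partly reflects residue reactivity.

First, rerun B with and without agonist, in replicate, using the least probe you can quantify. Protection would promote it, while another negative would leave it unresolved. Next, look for independent support, such as cryo-EM density, stable occupancy in simulations or nearby mutations that alter the response. Spend constructs on B if you find some. That check matters because the precedent for real, unprotected sites is slim, and B could bind only the analog.

Choose the substitutions by docking both molecules into the agonist-stabilized state, searching up to two helical turns from each adduct. For every mutant, measure baseline channel function alongside the agonist response.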